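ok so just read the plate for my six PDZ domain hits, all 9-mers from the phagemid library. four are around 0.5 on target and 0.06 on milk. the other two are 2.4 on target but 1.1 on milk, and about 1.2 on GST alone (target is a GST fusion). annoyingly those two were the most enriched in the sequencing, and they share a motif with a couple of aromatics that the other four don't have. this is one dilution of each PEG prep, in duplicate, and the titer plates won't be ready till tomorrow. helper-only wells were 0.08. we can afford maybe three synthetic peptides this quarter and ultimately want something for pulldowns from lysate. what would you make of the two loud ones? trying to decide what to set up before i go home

GST and milk read alike, so something is sticky, but it could be the aromatic peptides or their combination with a long linker, which clean helper can't exclude. High titers could also be masking real binding, and 2.4 may be near saturation. For now, the quiet four look better for pulldowns.

1. Tonight, coat wells at 4 °C with fusion, GST (both about 2 µg/mL) and buffer alone. Check your vector map for a long tagged linker before p3.
2. Tomorrow, block and run titer-matched, threefold dilutions of all six plus helper. Keep the loud ones if target signal persists after background disappears.
3. If both fall together and the linker is long, retest with just three alanines, which may clear the background. Drop them if they're sticky on a short spacer.
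4. If it's ambiguous, compete with soluble PDZ or a known ligand.

Check the motif's position too, since PDZ domains usually recognize free C-termini. Unless a loud one cleans up, order two quiet ones and a binding-dead control, with N-terminal biotin, a spacer and, for C-terminal binders, a free acid.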